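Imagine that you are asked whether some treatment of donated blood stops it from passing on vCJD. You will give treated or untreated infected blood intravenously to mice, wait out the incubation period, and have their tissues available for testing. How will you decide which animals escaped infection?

Most people blot brain and spleen, missing over half of the neurologically sick recipients, including some carrying prions. So add cord immunohistochemistry, neurological observation and blinded brain and cord histology. Include healthy survivors and equally old controls given uninfected blood.

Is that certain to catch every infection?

No. Some sick animals show no abnormal PrP even in cord, and bioassay transmits only part of the time. Keep unexplained signs or lesions as suspected disease, exclude other causes, and bioassay some. Report rates with and without spinal-only, symptom-free and suspected cases.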